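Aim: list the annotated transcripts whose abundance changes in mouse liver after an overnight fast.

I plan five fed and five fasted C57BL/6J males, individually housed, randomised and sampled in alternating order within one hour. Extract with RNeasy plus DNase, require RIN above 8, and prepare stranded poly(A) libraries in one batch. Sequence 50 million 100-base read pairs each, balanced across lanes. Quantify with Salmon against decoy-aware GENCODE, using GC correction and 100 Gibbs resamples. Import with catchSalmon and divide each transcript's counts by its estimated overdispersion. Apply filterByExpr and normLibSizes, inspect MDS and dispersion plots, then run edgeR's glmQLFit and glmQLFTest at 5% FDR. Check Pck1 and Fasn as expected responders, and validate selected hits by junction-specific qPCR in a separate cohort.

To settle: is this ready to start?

Starting in the liver, I ask which transcripts could be lost before they are counted. RNeasy discards most very short RNAs, and poly(A) selection misses those without tails, so the list will describe polyadenylated transcripts. That is the ordinary scope of this experiment. Degradation could favour 3′ ends and distort isoform estimates, but the RIN threshold and single library batch limit that risk. Liver expression also swings with the clock, which alternating collection within one hour handles well.

Once the RNA becomes reads, fragments from introns or unannotated regions could be credited to similar annotated transcripts. DNase removes genomic DNA, while stranded libraries and the decoy-aware index reduce misassignment. Unannotated isoforms could still lend reads to their annotated relatives, but the aim is explicitly tied to the annotation, and junction-specific qPCR checks the selected hits.

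My main concern would be reads shared between isoforms, because uncertain assignment adds variance that ordinary count models handle poorly. Here the Gibbs resamples estimate that extra variance, catchSalmon extracts it, and dividing the counts by it restores approximately the behaviour edgeR expects. The division does not erase fold changes, since each transcript has the same divisor in every sample. Fractional counts are acceptable, and filtering and normalisation correctly follow the scaling. Highly ambiguous isoforms will have less power, which honestly reflects the information available.

Finally, fasting shifts some very abundant liver transcripts and reduces total RNA per liver. The default TMM normalisation in normLibSizes resists the resulting composition bias, provided most transcripts do not move together. A uniform fall per cell would be invisible, but relative abundance is the usual meaning of this question. Rising Pck1 and falling Fasn will show that the fast took effect.

I would go ahead as planned. The remaining risk is mainly missing small changes in rare or nearly identical isoforms, and I am fairly confident that none of these concerns warrants altering the design or the analysis before you start.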